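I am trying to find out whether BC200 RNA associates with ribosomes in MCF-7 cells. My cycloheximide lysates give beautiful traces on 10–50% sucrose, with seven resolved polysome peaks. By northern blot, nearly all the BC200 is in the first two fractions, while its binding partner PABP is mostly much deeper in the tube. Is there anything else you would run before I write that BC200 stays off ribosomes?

Fix the living cells with much more formaldehyde than polysome protocols usually use, starting around 2%. A labile RNA can detach during lysis or spinning while the trace stays perfect, and mild fixation may miss it too. Separation from PABP makes this worth testing.

The recipe rests on one RNA in one cell line, so pilot 0, 0.5, 1, 2 and 3%. For each, divide BC200 signal at 40S and heavier by its gradient total. Take the dose where that share plateaus, or the highest that still allows efficient lysis. Accept broader peaks.

1. Give two 80% confluent 15 cm dishes per dose 100 µg/mL cycloheximide for 5 minutes, and include it thereafter.
2. Rock for 10 minutes at room temperature in serum-free medium with methanol-free formaldehyde. Add glycine to 100 mM, collect promptly and wash in cold PBS.
3. Resuspend in 0.5 mL of 5 mM Tris pH 7.5, 2.5 mM MgCl₂ and 1.5 mM KCl with DTT and inhibitors. Add Triton X-100 and deoxycholate to 0.5% each.
4. Sonicate on ice with a microtip for five 10-second bursts at roughly 30% output. Fixed cells resist lysis, and their polysomes survive this treatment.
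5. Clear for 10 minutes in a cold microcentrifuge, filter at 0.45 µm and run your gradient.
6. Combine 400 µL of each fraction with 200 µL of 3× PBS, 6% sarkosyl, 30 mM EDTA and 5 mM DTT. Shake with 0.4 mg proteinase K for an hour at 42°C and another at 55°C, then purify RNA. Heat separate immunoblot aliquots at 95°C for 15 minutes.

Identify peaks by their rRNAs. Check that PABP accompanies BC200, eIF3 stays concentrated at 40S and an unrelated small RNA stays light. Confirm any association in unfixed cells by pulling down aptamer-tagged BC200, beside an aptamer-only control, and blotting for ribosomal proteins. Report comigration, since fixation cannot establish absolute occupancy.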